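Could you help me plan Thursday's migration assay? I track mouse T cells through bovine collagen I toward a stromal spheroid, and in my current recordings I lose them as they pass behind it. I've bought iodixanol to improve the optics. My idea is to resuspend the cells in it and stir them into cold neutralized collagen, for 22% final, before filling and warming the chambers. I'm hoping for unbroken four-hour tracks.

Let the collagen gel before it meets any iodixanol, including any in your cell suspension. Just 3% can block fibril formation until it is removed, so expect your proposed mixture to remain liquid.

Set a 1 mm layer at 37°C for 30–60 minutes. Then soak it in isotonic 22% w/v iodixanol medium, refreshing two or three times roughly hourly, and record in that bath. Soaking still needs validation, so confirm by tilting that a cell-free gel holds through the soak and four more hours, then check T cell viability.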